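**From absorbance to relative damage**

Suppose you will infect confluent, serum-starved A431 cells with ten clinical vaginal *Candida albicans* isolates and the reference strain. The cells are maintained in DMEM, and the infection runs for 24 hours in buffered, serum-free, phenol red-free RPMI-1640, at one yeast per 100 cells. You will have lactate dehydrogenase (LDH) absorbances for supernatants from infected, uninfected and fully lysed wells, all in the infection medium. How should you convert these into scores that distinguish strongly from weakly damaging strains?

A quick ratio of raw absorbances would overstate the weak isolates' damage, because every reading includes background.

Within the assay's linear range, a well reads A = U + kf. Here U is the uninfected reading, f is the fraction of the remaining cellular LDH released by infection, and k converts that fraction to absorbance. Full lysis sets f to 1 and gives the reading L, so k = L − U. Therefore:

Percent damage = 100 × (A − U)/(L − U).

If the reference reads R, dividing by its damage cancels L − U:

Relative damage = (A − U)/(R − U).

Could the medium itself be keeping f low? That concern arises with serum-free DMEM, where shaken vaginal isolates can filament poorly although the reference makes hyphae, and where missed damage has been described anecdotally. Here DMEM is used only to maintain the cells. The fungi meet them in buffered RPMI, in which most isolates filament, so the ordinary calculation applies.

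Expect most isolates to score roughly 0.1 to 0.3 relative to the reference. Apply the formulas and report strong and weak groups, leaving close scores unranked.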